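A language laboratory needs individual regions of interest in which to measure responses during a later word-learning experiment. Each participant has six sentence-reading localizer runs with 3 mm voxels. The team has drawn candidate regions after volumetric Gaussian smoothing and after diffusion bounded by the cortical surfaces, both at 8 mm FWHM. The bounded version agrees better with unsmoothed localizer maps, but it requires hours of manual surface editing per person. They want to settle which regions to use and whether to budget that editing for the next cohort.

The editing buys better regions only if it achieves something that a smaller Gaussian cannot. To see why this is still open, write each voxel's measurement as signal plus noise of variance v. A smoother sums neighboring measurements with weights w that total one. For independent noise, the remaining variance is vΣw². A plain mean of N voxels leaves v/N, so the smoother behaves like a mean of N = 1/Σw² voxels.

Gaussian weights contribute a factor of about 1.5 × FWHM/voxel size for each available dimension. Here that factor is four. A volume therefore gives N near 64, whereas an idealized cortical sheet one voxel thick gives about 16. The same 8 mm setting leaves twice the noise standard deviation in the sheet. A score that penalizes smoothing can favor the bounded method for this reason alone.

Real cortex is folded and unevenly connected, so N must be measured.

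1. Feed many realizations of white noise with v = 1 through each participant's actual pipelines, interpolation included. Invert the variance across realizations and take the gray matter median.
2. Find the Gaussian width that reproduces the bounded method's median N. The sheet calculation suggests starting near 5 mm. Compare residual variances in the localizer data too, because real noise violates the independence assumed above.
3. Draw regions using that Gaussian, no smoothing, and both methods at several widths from 3 to 12 mm.
4. Score the maps against runs that played no part in making them, plotting Dice, correlation and absolute error against N.
5. Assess repeatability across runs and the proportion of active voxels in gray matter separately from accuracy.

If the curves coincide, these scores give no reason to fund editing. If bounded diffusion leads at equal N, weigh that gain against the labor. If unsmoothed maps do best, prefer them for this localizer, without assuming that holds for other data.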